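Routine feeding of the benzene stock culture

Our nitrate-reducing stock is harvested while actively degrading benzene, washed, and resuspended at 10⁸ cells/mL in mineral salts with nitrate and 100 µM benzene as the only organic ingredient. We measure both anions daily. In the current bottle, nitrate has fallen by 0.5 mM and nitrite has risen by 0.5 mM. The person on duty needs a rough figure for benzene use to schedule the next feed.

1. Divide the nitrite formed by 15, or about 10 allowing for biomass, because benzene supplies 30 electrons and forming nitrite takes two. Here, roughly 33–50 µM has been consumed.
2. Accept that estimate. Nitrite misleads in heavily diluted cultures, where other organisms apparently grow on additives such as vitamins before benzene degradation begins. These dense, washed, active cells have only benzene to use, and the lost nitrate all appears as nitrite.
3. Schedule the feed as usual, since about half to two-thirds of the dose remains.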